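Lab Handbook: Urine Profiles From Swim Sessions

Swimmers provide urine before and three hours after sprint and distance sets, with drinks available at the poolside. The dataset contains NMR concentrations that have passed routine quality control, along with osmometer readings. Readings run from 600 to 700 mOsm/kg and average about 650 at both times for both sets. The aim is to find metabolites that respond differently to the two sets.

Osmolality is essentially the same in all four groups. Division creates false effects when dilution shifts with time or treatment while a signal, such as noise, stays fixed. That shift is absent here, so normalize as usual.

1. Divide each concentration in µmol/L by its sample's mOsm/kg to get approximately µmol/mOsm. This adjusts for the small differences between specimens.
2. Take logarithms, because responses are compared as ratios.
3. Test the interaction of set and time with swimmer as a random effect, because each person contributes repeated samples.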